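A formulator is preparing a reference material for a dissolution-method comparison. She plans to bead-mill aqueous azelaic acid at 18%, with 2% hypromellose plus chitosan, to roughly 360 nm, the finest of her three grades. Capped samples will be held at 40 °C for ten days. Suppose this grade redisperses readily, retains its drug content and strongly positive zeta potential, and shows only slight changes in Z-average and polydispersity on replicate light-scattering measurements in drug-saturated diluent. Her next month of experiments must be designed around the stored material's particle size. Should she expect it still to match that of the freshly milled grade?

What could change the size in ten days? I think first of aggregation. Hypromellose gives a steric barrier, the charge stays strongly positive, and the sample redisperses. That makes heavy aggregation unlikely. Retained content argues against degradation. Could particles dissolve during measurement? The saturated diluent largely prevents that.

What about crystal growth? Azelaic acid dissolves in water at roughly two grams per liter at room temperature, and more when warm. That is very soluble for a nanosuspension. Dissolved drug can move readily from small crystals to large ones. The finest grade has the strongest drive to do this. Cooling from 40 °C can deposit still more drug on existing crystals. Adsorbed polymer may slow the process, but charge does little to stop it. Neither content nor redispersibility would reveal it.

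Doesn't the steady Z-average rule this out? Large particles scatter strongly, so I would normally expect a warning. But that requires them to stay in the beam and diffuse measurably. Crystals many microns long can settle during sampling or in the cuvette. They are also few in number, even when they carry much of the mass. At 18% drug, plenty of fine particles would remain to give a familiar signal. Replicates would share the same blind spot. So the readings tell me that a fine population survives. They do not tell me how much of the drug it holds.

Would that matter here? Yes, because dissolution depends on the surface area of the whole dose. A coarse fraction would add a slow tail and could distort her method comparison.

She should not expect a match. I think micron-sized crystals are more likely than not, though I cannot predict their share. Before designing the month, she should compare fresh and stored samples by polarized light microscopy and by laser diffraction in saturated medium. She should then plan around the volume distribution she finds.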